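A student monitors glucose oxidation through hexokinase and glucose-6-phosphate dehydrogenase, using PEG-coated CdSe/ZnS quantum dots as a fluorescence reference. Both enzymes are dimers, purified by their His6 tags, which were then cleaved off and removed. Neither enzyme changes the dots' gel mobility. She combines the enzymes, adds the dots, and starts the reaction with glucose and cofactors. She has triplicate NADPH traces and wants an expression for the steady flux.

The tags are gone. Tagged multimers cross-link dots, and then loading in pathway order, 10 minutes apart, can beat premixing, although mixed evidence makes a direct comparison necessary. These enzymes stay dissolved, so diffusion erases their addition order and premixing is correct.

The intermediate S forms at hexokinase's rate v0 and is consumed by the dehydrogenase, with constants V and Km:

dS/dt = v0 − VS/(Km + S).

Provided V exceeds v0, S settles where dS/dt = 0, giving d[NADPH]/dt = v0. Read the flux from each calibrated trace's linear slope.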